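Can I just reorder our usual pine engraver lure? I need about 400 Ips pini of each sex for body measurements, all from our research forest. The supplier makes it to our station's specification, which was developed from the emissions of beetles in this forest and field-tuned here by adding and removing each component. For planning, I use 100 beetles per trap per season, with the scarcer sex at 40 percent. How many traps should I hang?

Yes, reorder it, and hang about twelve traps.

An established lure deserves suspicion when its recipe may differ from what the target population produces. Bark beetle pheromones vary across a species' range, so even a product sold for your region can miss most of the available catch. In that situation you would build blends from local emissions and try leaving out the customary main ingredient. Your specification already comes from the beetles in that very forest, and each ingredient has been checked there. You have no reason to spend a season redesigning it.

The ordinary calculation applies. Each trap should supply 100 × 0.40 = 40 of the scarcer sex, so you need 400 / 40 = 10 traps. Two more give you some allowance for spills or a slow flight.

Put them out in suitable pine before flight begins, space them at least 15 m apart, and replace the lures on the supplier's schedule. Confirm species and sex before measuring, and keep a running tally so that you can add traps if abundance is low this year.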